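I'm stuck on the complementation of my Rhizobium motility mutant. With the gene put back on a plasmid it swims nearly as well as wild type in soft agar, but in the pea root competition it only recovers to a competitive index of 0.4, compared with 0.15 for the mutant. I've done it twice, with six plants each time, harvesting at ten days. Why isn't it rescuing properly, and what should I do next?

My best bet is plasmid loss on the roots. A short swim assay, especially with antibiotic, hides instability that matters over ten days without selection. If you count the strain by the plasmid's resistance, loss also lowers the index directly. Half retention would make a fully competitive strain score 0.5, or about 0.33 if you count wild type by subtraction.

At the next harvest, plate without selecting for the plasmid, identify mutant colonies by their chromosomal marker or PCR, and patch about 100 onto the plasmid antibiotic. Include mutant and wild type carrying empty vector, each competed against plain wild type, with eight to ten plants per group. Also inoculate wild type carrying empty vector alone to measure its retention, since its plasmid-free cells look just like the competitor in a mixture. Compare log indices per plant, to confirm that 0.4 really differs from both 0.15 and 1.

Many sensitive colonies would confirm loss. If retention is good but empty vector handicaps the wild type, the problem is vector burden. If both look fine, suspect the wrong expression level from multiple copies, which soft agar can tolerate. The fix for all three is a single copy under its native promoter, delivered by mini-Tn7, so I'd start building that now. A low-copy, par-stabilised plasmid is a quicker stopgap, but some wild Rhizobium isolates lose these too, so check its retention in your strain on roots at ten days.

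If single-copy rescue is still partial, consider polarity on downstream genes or a second mutation. Repair the original locus by allelic exchange. Full recovery then points to polarity or expression, so try complementing with the downstream genes too, while a remaining defect means remaking the mutant in a clean background.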